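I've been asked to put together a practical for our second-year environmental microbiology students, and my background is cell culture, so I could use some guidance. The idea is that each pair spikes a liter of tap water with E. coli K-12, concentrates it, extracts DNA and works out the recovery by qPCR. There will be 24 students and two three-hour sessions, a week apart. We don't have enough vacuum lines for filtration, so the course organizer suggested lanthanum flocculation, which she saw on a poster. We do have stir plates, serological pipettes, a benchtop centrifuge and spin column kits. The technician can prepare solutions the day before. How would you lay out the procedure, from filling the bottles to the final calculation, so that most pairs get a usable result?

Concentrate in week one, then extract and run qPCR in week two. Lanthanum alone can miss most cells in fresh tap water, probably from insufficient alkalinity, so add bicarbonate first. Have the technician rehearse these starting conditions with your tap water, unautoclaved, since autoclaving can hide the problem.

1. Dechlorinate 1 L with 20 mg sodium thiosulfate and dissolve 1.68 g sodium bicarbonate (20 mM) in it. No pH adjustment is needed.
2. Add roughly 10⁷ cells in saline. Pellet and freeze an identical aliquot as the reference.
3. Add lanthanum chloride to 0.2 mM. Stir fast for one minute, then slowly for 20.
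4. Settle for an hour, pipette off the upper 900 mL and centrifuge the remainder.
5. Dissolve the floc in 2 mL of 0.5 M EDTA, pH 8, because lanthanum binds DNA. Pellet the cells, wash and freeze.
6. Extract sample, reference and an unspiked class blank identically, then run uidA qPCR with standards.
7. Percent recovery is 100 × sample copies/reference copies.

Keep spare pellets for mishaps.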